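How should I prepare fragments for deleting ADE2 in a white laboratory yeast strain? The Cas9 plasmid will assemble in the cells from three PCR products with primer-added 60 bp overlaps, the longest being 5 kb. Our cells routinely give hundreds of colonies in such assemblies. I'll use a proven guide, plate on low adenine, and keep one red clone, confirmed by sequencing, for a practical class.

Best answer: People usually fret about transformation efficiency with several fragments, but hundreds of colonies is ample. More interesting is that you'd normally approve the long fragment by band position, and things that migrate together get credited to one species. On a hot chromatography column, for instance, two capsid proteins of a gene therapy vector overlap, and some of one is counted as the other.

Here, a convincing 5 kb band may include molecules with incomplete overlaps, probably leaving some colonies without Cas9. When the edited fraction matters, that justifies re-amplifying with short terminal primers and changing polymerase upon failure.

You, however, want a single clone that announces itself by colour. Failed assemblies merely add white colonies, and cannot make a sequenced deletion wrong. Use your usual proofreading enzyme, check the sizes on a gel, and transform about 50 fmol of each plasmid fragment with 500–1000 ng of donor. Then streak out a red colony and confirm it as planned.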